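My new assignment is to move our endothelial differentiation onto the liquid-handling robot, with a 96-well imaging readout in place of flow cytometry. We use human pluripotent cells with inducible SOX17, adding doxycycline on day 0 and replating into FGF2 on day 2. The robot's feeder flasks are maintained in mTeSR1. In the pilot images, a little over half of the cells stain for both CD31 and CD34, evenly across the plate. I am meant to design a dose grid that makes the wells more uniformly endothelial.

Every well comes from the same mTeSR1 feeder flasks. A dose grid would vary the induction while holding that history fixed, and growth medium before induction can limit purity in a way that extra FGF2 does not repair. Counting cells by microscope does not change this.

I will therefore split the feeder stock, keeping half in mTeSR1 and growing half in albumin-free E8. I will start with three passages, as no minimum is known. Both stocks will then receive at least 500 ng/mL doxycycline for five days, with sparser replating and 25 ng/mL FGF2 from day 2. I will intermix their well positions and include wells lacking doxycycline or FGF2.

On days 5 through 8, I will fix matched plates and score CD31/CD34 double-positive cells and VE-cadherin using common thresholds. Adaptation might lift purity to around nine cells in ten, but the evidence rests on one embryonic line, so I will repeat the run with independent cultures. If E8 helps our line, I will change the feeder flasks before spending plates on doses.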